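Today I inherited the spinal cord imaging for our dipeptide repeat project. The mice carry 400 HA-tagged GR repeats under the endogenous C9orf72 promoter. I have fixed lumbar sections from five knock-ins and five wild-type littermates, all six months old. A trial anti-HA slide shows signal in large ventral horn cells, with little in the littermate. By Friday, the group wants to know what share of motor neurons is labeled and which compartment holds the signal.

Can I take this stain at face value? I would hesitate with long polyPR from an endogenous promoter, which can be present in denatured lysate while both HA and PR antibodies show nothing on sections. For that protein, I would want transcript and immunoassay results before planning localization. These animals express GR, however, which stains well in this design, and the trial slide already separates knock-in from wild type. Routine staining and counting will answer the question.

1. I will take evenly spaced sections from the same lumbar levels in all ten mice and have a colleague code the slides.
2. I will stain them in one batch for HA and ChAT, add DAPI, and include a section without primary antibodies to check autofluorescence and secondary binding.
3. I will set the confocal below saturation on a bright section and keep those settings throughout.
4. With the HA channel hidden, I will outline ChAT-positive ventral horn neurons that have a visible nucleus. DAPI gives me the nuclear mask, and the remainder of the cell body is cytoplasm.
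5. I will record mean HA intensity for the whole cell body and each compartment. After decoding, I will apply a cutoff chosen in advance, the 99th percentile of wild-type cell body values.
6. For each mouse, the percentage labeled is 100 times the number of motor neurons above the cutoff divided by the number measured.
7. In labeled cells, I will subtract the corresponding wild-type mean from each compartment and divide nuclear by cytoplasmic intensity. I expect mainly cytoplasmic signal, which would give a ratio below one.
8. I will average within animals and plot one point per mouse.

For Friday, I need those two plots and matched images of both genotypes. The sections in hand are sufficient, so I can start the primary incubation this afternoon.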